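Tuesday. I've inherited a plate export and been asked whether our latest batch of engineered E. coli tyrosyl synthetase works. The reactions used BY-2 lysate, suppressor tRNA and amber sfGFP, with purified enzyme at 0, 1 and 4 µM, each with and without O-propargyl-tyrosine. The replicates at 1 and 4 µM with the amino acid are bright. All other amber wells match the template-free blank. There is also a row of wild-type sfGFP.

Can I trust amino acid dependence here? It misleads when the lysate charges the suppressor itself, as BY-2 apparently can with 4-azido-phenylalanine. Wells then glow even without added synthetase. But this plate's 0 µM wells contained both tRNA and propargyl-tyrosine, and they stayed at blank. There is no detectable host contribution under these conditions.

I'll do the ordinary comparison, then. I'll subtract the blank, compare wells with and without the amino acid at each dose, and divide by wild-type sfGFP for relative yield. I can report that the batch works.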